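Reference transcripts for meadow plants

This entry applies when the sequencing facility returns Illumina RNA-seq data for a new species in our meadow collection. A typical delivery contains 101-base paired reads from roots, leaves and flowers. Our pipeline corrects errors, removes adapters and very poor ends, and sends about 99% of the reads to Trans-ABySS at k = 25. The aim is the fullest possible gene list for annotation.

1. Confirm the assembler, because it determines the trimming. SOAPdenovo-Trans at k = 25 can lose about half its BUSCO gene recovery on lightly trimmed input, and needs corrected reads passed through a Q15 sliding window. We use Trans-ABySS, which is far less sensitive.

2. Run Rcorrector and the usual light Skewer trim. With Trans-ABySS, stricter filtering gives a cleaner assembly but tends to sacrifice a few genes, and our priority is completeness.

3. Assemble with the standard settings and record the BUSCO score, so that annotators know how complete the list is.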